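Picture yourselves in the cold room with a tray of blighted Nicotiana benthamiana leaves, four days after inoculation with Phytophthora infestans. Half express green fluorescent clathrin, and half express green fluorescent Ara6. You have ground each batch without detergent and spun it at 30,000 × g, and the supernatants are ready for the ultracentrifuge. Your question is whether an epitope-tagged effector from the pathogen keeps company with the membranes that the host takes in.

The detail to notice is that this is plant clathrin. It comes off gradually and is still present at the early endosome. That is probably why the effector you can capture lies mainly in the pellet you have already made. Follow the textbook diameter of a coated vesicle, and you may wash your best sample down the sink.

So resuspend that pellet, with no detergent, and put it on anti-GFP beads as your main sample. Spin the supernatant at 100,000 × g and capture that pellet separately. For each bait, compare eluates from equal tissue, asking how much effector you recovered in total and how much per unit of bait.

Could you just blot the pellets? No, because both can contain bait and effector, and sharing a tube does not mean sharing a vesicle. Make sure, too, that capture leaves behind unrelated organelles and a secreted protein that stays outside cells.

We have only limited, qualitative support for this preference, which is why you check both fractions. And even a clean band shows only association.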